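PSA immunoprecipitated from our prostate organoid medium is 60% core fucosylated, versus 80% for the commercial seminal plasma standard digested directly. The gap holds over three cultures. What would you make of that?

I wouldn't call it biological yet, because only the organoid PSA went through an antibody. Three cultures show that the gap is reproducible, but a preparation bias would repeat too. Spike the seminal standard into unconditioned medium at a matching concentration, immunoprecipitate it in triplicate, and compare it with the direct digest.

1. If the standard falls towards 60%, the workflow is responsible. Capture or elution may favour certain glycoforms, or PSA forms that carry different glycans. Check the unbound fraction and beads for PSA, then aim for over 90% recovery with more antibody, a different epitope or denaturing elution.
2. If it stays at 80%, check the measurement. Weak signals can lose minor glycoforms, so inject matched amounts and sum the same compositions. If you measure released glycans, antibody and matrix glycoproteins can contribute, so run a blank IP or switch to PSA glycopeptides.
3. If both checks pass, the difference is probably real. Donor, differentiation state and culture conditions could all alter fucosylation, and the commercial standard has its own purification history. Compare several donors with unfractionated seminal plasma through the same IP before following up with FUT8 expression.

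If recovery stays incomplete, cross-check without an antibody by concentrating the medium on a 10 kDa filter and digesting the PSA gel band, treating the standard identically.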